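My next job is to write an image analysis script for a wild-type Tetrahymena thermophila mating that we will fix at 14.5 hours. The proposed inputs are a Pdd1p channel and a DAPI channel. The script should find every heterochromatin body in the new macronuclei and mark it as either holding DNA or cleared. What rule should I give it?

At this stage, Pdd1p bodies contain DNA yet show little DAPI fluorescence, whereas an anti-DNA antibody lights them up strongly. A DAPI threshold would therefore mark occupied bodies as cleared. I need that antibody added before the slides are made, with Tlr1 in situ hybridization on a companion slide for support. The script will segment on Pdd1p and export body-to-nucleoplasm ratios as relative staining, with no conversion to DNA concentration. I will take the DNA call from the antibody channel and never let low DAPI alone trigger "cleared."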